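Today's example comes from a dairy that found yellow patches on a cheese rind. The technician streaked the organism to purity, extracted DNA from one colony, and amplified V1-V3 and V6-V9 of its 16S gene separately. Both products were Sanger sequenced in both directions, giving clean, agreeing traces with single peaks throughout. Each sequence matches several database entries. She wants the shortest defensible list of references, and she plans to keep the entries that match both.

Can adding the second region make her answer worse? Recall when that happens. With reads from a mixed community, a reconstruction program estimates reference frequencies by fitting read counts, expecting each reference to contribute equally to all the regions it amplifies. If PCR favors one region, the program may bring in additional references to account for the surplus. Erroneous reads bring in others. In that setting, you would fit each region separately as well as together and compare the ambiguity for your species.

Now look at what she has. There is one purified organism, with one confirmed sequence per region. No counts are being fitted. If one PCR yielded ten times as much product as the other, she would still read the same two sequences. Her procedure really is an intersection, and an intersection cannot be longer than either starting list. Her plan is right, so let us carry it out.

First, trim the primers and the poor-quality ends from the traces, and assemble the forward and reverse reads into a consensus for each region.

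Second, search both consensus sequences against the same release of a curated database. Use references long enough to cover both regions, so that an entry is not rejected merely for being incomplete.

Third, record every reference that matches each consensus over its whole length. Set the hit limit high enough to return all the ties.

Fourth, keep the accessions that appear on both lists, and report them all with their species names. If none survives, recheck the base calls and sample labels, and consider that her organism's sequence may be missing from the database.

If several survive, these two regions cannot tell them apart, and finer identification needs more sequence, perhaps from another gene. She can report the shared list as it stands.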